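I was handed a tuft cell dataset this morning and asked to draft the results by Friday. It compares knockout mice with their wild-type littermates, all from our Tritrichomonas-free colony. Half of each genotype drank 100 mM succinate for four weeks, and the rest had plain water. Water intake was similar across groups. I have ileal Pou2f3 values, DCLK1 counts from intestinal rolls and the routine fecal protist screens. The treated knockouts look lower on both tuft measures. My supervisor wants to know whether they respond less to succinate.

My first thought is whether both genotypes received the same stimulus. When Tritrichomonas supplies the succinate, a weaker response can reflect fewer protists in the cecum even though fecal copies match. In that setting I would want cecal qPCR before blaming the host.

These mice have no Tritrichomonas, however. Their stimulus came from a bottle at a fixed concentration, and they drank similar amounts. There is no resident population whose decline the pellets could be hiding, so cecal protist measurements would add nothing. I can compare the groups directly.

I will fit log Pou2f3 expression against genotype, treatment, their interaction and sex, allowing for shared cages. The interaction is the estimate I need, because it asks whether the rise over plain water is smaller in knockouts. I will analyze DCLK1 counts along the whole roll in the same way, keeping one value per mouse and plotting males and females separately.

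If both measures show a smaller rise, my draft will say that the knockouts have a reduced tuft cell response to this dose of succinate.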